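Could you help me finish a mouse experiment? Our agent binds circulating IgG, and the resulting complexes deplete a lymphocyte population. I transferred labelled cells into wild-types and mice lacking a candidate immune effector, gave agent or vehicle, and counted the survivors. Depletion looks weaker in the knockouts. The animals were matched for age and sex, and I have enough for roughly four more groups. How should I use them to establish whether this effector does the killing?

Spend them on both genotypes, with agent or vehicle, and give every mouse the same IgG first. Your knockouts may make antibodies that form poorer complexes, which would look just like a missing killing mechanism. Equal total IgG would not settle this, because subclass matters too.

Take a pre-bleed for total IgG and subclasses. A starting regimen, borrowed from protein A work, is 1 mg of single-batch polyclonal human IgG intraperitoneally, pooled donor cells 24 hours later, and challenge after another four hours. Check that your agent binds human IgG, and avoid monoclonals, which can make challenge lethal. Harvest at 72 hours and confirm serum IgG.

For each genotype, depletion is 1 − (treated target recovery / mean vehicle recovery). Estimate the difference with a confidence interval. If it remains, your effector becomes a stronger candidate, worth testing by acute removal in wild-types. If it disappears, the effector is unnecessary under these conditions, although a small contribution could be masked. For now, say only that the knockout strain shows less depletion.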